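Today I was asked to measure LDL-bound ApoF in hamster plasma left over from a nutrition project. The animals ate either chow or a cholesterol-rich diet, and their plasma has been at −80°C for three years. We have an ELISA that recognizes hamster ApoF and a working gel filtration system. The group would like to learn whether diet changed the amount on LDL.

Three years of storage is what catches my attention. In human plasma kept that long, most LDL-bound ApoF has dissociated and runs at about 96 kDa, whereas the 470 kDa HDL-associated pool appears to hold steady. If hamster plasma behaves similarly, testing LDL alone could make both diets look empty.

I will therefore assay the entire run from before LDL to past albumin, using cholesterol and size standards to identify the peaks. After splitting them at the valleys, I will total concentration times volume for each. **My estimate will be LDL-peak ApoF plus released-peak ApoF, divided by the plasma volume injected.** HDL-associated ApoF stays out of that sum.

The human evidence is slim, and I cannot assume that it transfers. I need fresh hamster plasma from both diets to see whether the small peak is absent and the HDL pool is comparable. If that peak is already present, I cannot credit all of it to LDL. I will also match storage times and check that column losses are below about 10%.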